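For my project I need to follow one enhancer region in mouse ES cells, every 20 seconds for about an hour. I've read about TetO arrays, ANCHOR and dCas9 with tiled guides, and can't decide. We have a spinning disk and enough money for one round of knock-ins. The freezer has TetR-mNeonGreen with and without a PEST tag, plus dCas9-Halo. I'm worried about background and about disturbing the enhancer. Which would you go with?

I'd knock in a TetO array and use your TetR-mNeonGreen without PEST, expressed at a low level. It is well established in ES cells and should give a spot that lasts for your 181 time points. Background comes mostly from unbound TetR, which you can tune after the knock-in.

1. Place about 96 repeats 5 to 10 kb from the enhancer, avoiding ATAC peaks, CTCF sites and conserved sequence, preferably on the side away from its promoter. That offset is usually below optical resolution, though it matters for fine distance measurements.

2. Grow the donor in a stable cloning strain at 30°C. Target one allele, remove the selection cassette, and check array length in several clones by long-read sequencing or Southern blot.

3. Integrate TetR by piggyBac with little donor DNA and a modest promoter such as PGK. Sort dim cells and choose clones by spot contrast, expecting one spot or a doublet after replication.

4. Compare target gene expression in parental cells, array-only cells and array cells with TetR, allele-specifically if possible, since the untagged allele can mask an effect. With standard TetR, doxycycline releases binding, so you can grow cells in it and wash it out thoroughly a day or two before imaging.

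5. Start with 50 to 100 ms exposures, low laser power and 11 to 15 planes at 0.4 to 0.5 µm. Check that spots survive the hour and the cells go on to divide.

If even dim clones have too much background, move to a weaker promoter before trying PEST. Degrading a tightly bound protein empties its sites, so a short-lived version can give a dimmer spot at the same background. This may matter little if TetR leaves the array much faster than it is degraded, so if you do try PEST, compare the two versions in cells with equal nuclear background.

ANCHOR is better if you must insert very close to the enhancer, since it is only about 1 kb, but it needs new reagents and ParB spreads over neighbouring DNA. I'd keep dCas9-Halo as the fallback if targeting fails. It needs no knock-in, but unique sequence typically takes dozens of guides, which should flank the enhancer to avoid blocking it.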